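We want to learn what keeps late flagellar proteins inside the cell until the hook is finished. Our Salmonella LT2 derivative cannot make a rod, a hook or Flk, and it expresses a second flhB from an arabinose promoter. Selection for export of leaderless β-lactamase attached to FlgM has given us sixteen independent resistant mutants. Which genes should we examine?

The candidates follow from the two ways a survivor can be made.

In the first, the fusion bypasses the flagellum. Sec normally rejects leaderless proteins, but prl substitutions in SecY relax that requirement. Such mutations are rare. However, complementing flhB removes around ninety-nine percent or more of the competing mutants, so they can make up half of what remains. They need no flagellar pore, which gives the first test: knock out fliP, and sequence secY wherever resistance survives. Check those strains for flgA-reporter fusions too.

In the second, the flagellar switch really flips. FliK must act on FlhB before it leaves the cell, and without a rod or hook it probably leaves too quickly. A sluggish pore could supply the missing time. It follows that resistance should disappear when you delete fliK. Restoring flk should independently abolish it. Sequence fliQ, then fliP and fliR, in strains meeting both conditions.

A search confined to regulators and structural length would miss both routes. The timing explanation is inferred and the proportions are tentative, so test all sixteen.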